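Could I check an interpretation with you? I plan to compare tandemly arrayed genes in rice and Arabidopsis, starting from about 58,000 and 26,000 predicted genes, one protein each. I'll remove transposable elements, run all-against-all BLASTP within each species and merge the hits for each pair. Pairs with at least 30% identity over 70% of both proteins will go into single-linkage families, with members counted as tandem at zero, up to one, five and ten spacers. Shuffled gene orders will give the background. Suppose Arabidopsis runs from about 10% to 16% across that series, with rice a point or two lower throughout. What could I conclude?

The first thing I would consider is whether your cutoffs decide the ranking. Spacer allowance clearly affects the totals, but you have varied it from zero to ten and the order holds throughout. Your shuffles will also show how much of the increase is chance proximity within large families. The similarity threshold is fixed, but 30% identity is permissive and is applied to both species. Changing it would mainly add or remove old, divergent pairs. That could move a small gap, but is unlikely to turn similar proportions into very different ones.

Annotation matters more for that gap. Removing transposable elements deals with the main source of inflation in the rice gene count, but remaining spurious models enlarge the denominator, and truncated ones fail your 70% coverage rule. If roughly a tenth of the retained rice models were spurious singletons, a true 16% would read as about 14.4%. That is plausible and would explain the difference, while leaving the overall picture intact.

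You can conclude that tandemly arrayed genes form a substantial and broadly similar share of both gene sets, about 10–16% in Arabidopsis and slightly less in rice under your criteria, and that this holds across spacer definitions. Most are already captured as immediate neighbours. Report the excess over each shuffled background, and describe the rice shortfall as a small difference between these annotations. To claim that rice is biologically less prone to forming or retaining arrays, you would first need the gap to persist among well-supported gene models.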